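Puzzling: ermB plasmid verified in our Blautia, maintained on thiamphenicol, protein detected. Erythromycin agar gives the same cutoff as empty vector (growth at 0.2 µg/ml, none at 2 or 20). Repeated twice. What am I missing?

My best bet is modest resistance hidden by the tenfold steps: the control could stop at 0.25 µg/ml and the ermB strain at 1.5, and your plates would look identical. Spot dilutions of both on 0, 0.125, 0.25, 0.5, 0.75, 1, 1.5 and 2 µg/ml. Leave out thiamphenicol and equilibrate the plates alike, since acidification by CO2 weakens erythromycin.

Fully active ErmB usually protects well beyond 20 µg/ml, though, so also consider why yours falls short:

- It may need induction. If the native leader is present, basal protein can be detectable while too few ribosomes are methylated. Grow for several generations in about 0.02 to 0.05 µg/ml erythromycin before plating, and remove the leader if that helps.
- Constitutive expression may be too low. Protection requires methylating a large share of the ribosomes, so try a stronger promoter and RBS, such as those driving your thiamphenicol marker.
- The protein may be impaired. If you detected it through a tag, test an untagged version, and compare your sequence with a proven ermB as well as your own map.

Run induced and uninduced cultures on the same series. Improvement after induction points to the leader, a small shift in both suggests weak expression, and no shift may mean inactive protein.

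A gene that fails with one drug on agar can sometimes still select with a related drug or in liquid. Before rejecting this one, titrate clarithromycin and lincomycin, which ErmB also counters, and repeat all three drugs in broth. Find each cutoff separately, since doses don't transfer.

If a window appears, select within it, at about twice the control's MIC if there is room, with a no-DNA control. Otherwise, try the pMTL82151-compatible ermB module from pMTL82251, or a tetracycline marker if your strain is sensitive.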